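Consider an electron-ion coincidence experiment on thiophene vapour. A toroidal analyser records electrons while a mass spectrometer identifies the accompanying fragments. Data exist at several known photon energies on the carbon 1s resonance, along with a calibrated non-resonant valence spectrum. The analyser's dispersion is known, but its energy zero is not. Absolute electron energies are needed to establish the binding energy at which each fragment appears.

Resonant excitation leaves the ion's vibrational levels fixed but changes their populations, because the nuclei move before the core hole decays. A band's visible peak can therefore shift although no level does.

Let a peak lie at BE_ref in the direct spectrum and at BE_ref + s on resonance. If the analyser reads low by d, energy conservation gives

KE_ref = hν − BE_ref − s − d.

The correction we calculate is then

Δ = (hν − BE_ref) − KE_ref = d + s.

Thus s passes straight into the calibration, however precisely BE_ref is known. Mistaking an excited level for a sharp origin makes s roughly one to a few tenths of an eV.

To minimise s, overlay each isolated one-hole band on its direct counterpart at matched resolution and every photon energy. Use all electrons, since selecting fragments alters shapes. Choose the least changed band with a measurable peak, take that peak's direct binding energy, and add Δ to each axis.

Experience with this choice is limited, so check that Δ does not follow the absorption profile at fixed settings. Without a stable band, use a calibrant gas.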